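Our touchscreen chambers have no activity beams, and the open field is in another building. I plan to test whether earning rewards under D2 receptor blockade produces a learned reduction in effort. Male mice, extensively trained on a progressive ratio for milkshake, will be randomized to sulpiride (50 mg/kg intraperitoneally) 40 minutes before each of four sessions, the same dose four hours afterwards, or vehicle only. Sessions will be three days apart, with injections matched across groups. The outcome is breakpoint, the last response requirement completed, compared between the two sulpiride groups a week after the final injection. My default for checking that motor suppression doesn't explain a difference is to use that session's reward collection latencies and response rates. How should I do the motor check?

The motor check has to explain a difference on the test day, so the first question is whether sulpiride could still be acting then. It enters and leaves the brain slowly, but it is cleared over hours, and even a generous half-life of a day would leave under 1% after a week. More decisively, both sulpiride groups receive the same four doses, with the last ones separated by only hours. Residual drug, prolactin effects and receptor adaptation from exposure alone should therefore be essentially matched.

The delayed dose could blur the comparison if it carried into the next session, but three days allows ample clearance. It could also devalue the milkshake, although a highly familiar food and a four-hour delay make that unlikely, and the vehicle group would reveal a decline in the delayed group.

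Motor suppression during the four treatment sessions is quite possible, but those sessions do not supply the outcome, and four sessions of reduced responding should not erase an extensively trained skill. A more credible route to the test day is slowing conditioned to the chamber, since only one group experiences the drug there. That would be expressed in the chamber, so an open field in another building could miss it while adding transport and novelty effects. Slowing sufficient to lower breakpoint should instead show in how quickly mice reach the magazine and touch the screen, which you already record without activity beams.

Those measures also reflect motivation, and whole-session rates depend on how far a mouse progresses and how long it pauses. A lower breakpoint with preserved speed would thus argue well against motor suppression, whereas a fall in both would be ambiguous and would not by itself establish a motor deficit.

I would keep your default and use the test session's collection latencies and response rates, comparing them over the early ratios that all mice complete, with post-reward pauses excluded from the rates. No separate locomotor test is needed.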